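A biophysicist who couples protein covalently to beads naturally assumes that all of it is attached that way. Yet some beads bind a filament just once, probably through adsorbed protein that tears away under load, and they inflate the count of active beads. Any support may acquire molecules unasked, and these can contribute a signal with different properties.

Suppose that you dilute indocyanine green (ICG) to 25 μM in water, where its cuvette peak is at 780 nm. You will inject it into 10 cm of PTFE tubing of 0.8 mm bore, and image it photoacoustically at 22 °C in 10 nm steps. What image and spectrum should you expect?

Again, a small amount of material meets plenty of surface.

| Force assay | Tube scan |
|---|---|
| Bead surface | PTFE wall |
| Properly coupled protein | Dissolved ICG |
| Adsorbed protein | Wall-bound ICG |
| One-off events counted as real | Wall signal read as free dye |

The match suggests signal at the rim and a distorted curve, but cannot give the direction of any shift. That must be learned: ICG adsorbs to PTFE and apparently aggregates, so expect a ring, a peak near 800 nm, and a shorter-wavelength band closer in height to the main one.

To confirm the source, scan water and absorbance-matched copper and nickel sulfate in identical tubes. If every absorber forms a ring, suspect detector bandwidth or reconstruction. If only ICG does, and copper-calibrated nickel matches its cuvette spectrum, blame the container and don't use the curve to represent free ICG.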